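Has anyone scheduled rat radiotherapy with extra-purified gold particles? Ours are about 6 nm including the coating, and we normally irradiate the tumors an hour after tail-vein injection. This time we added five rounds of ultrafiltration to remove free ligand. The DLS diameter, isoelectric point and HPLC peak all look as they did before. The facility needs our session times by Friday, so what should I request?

Request time for a biodistribution first. Ultrafiltration may have removed your smallest particles, and near the kidney's 6–8 nm cutoff, an extra nanometer or two can keep gold circulating for hours longer. All three of your checks can miss that.

Compare both preparations by Taylor dispersion analysis. Whatever the sizes, measure gold in blood, tumor and adjacent tissue at 1, 4 and 24 hours and 7 days, using the treatment dose and at least three rats per preparation and time. Irradiate once blood and adjacent tissue have cleared while tumor gold remains high.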